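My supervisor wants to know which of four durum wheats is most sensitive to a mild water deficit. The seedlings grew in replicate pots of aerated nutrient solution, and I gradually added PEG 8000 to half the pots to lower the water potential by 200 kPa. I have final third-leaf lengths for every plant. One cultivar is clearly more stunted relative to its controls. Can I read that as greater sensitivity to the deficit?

You can, provided the difference exceeds the variation among pots. The time to doubt that reading is when the deficit comes from drying soil. Soil strengthens as it dries, and even a loose loamy sand can approach 1 MPa at −200 kPa, enough to shorten wheat leaves through root impedance alone. Your roots hung in liquid in both treatments, so nothing hardened around them and no impedance control is needed.

Average the leaf lengths within each pot, since the pot is your replicate. For each cultivar, divide the mean with PEG by the control mean. Then fit log pot means to cultivar, treatment and their interaction, and use the interaction contrasts to test whether your candidate lost proportionally more length than the others. Present the ratios with confidence intervals.

If those contrasts support it, report that cultivar as the most sensitive in seedling leaf growth to a PEG-imposed water deficit, and give the potential and duration of exposure.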